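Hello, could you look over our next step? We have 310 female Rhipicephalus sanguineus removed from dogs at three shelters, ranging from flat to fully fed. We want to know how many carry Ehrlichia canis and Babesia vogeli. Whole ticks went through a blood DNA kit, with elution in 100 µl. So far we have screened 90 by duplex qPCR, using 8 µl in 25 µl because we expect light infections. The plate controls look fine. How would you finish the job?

I would settle the template volume before running any more. Extracts of ticks taken from hosts can inhibit qPCR despite a blood kit, even when the ticks are flat. Typically, some extracts lose a target completely while the rest amplify on time, and the two targets can differ. Clean plate controls cannot reveal this. The evidence comes from Ixodes, is limited and varies between laboratories, so the following plan checks whether it applies to your species and reagents.

1. Adopt 2 µl of undiluted extract per 25 µl reaction, in duplicate, as your provisional recipe for every tick.
2. Choose 40–50 negative extracts covering all feeding stages. Include other host species if you add any. Unfed colony ticks are no substitute, because attachment seems to matter more than visible blood.
3. Add both targets to the master mix at 10,000 copies each per reaction. Test every chosen extract at 2, 5 and 10 µl, alongside a spike-only control.
4. Count the reactions with no amplification, separately for Ehrlichia and Babesia at each volume. This is the decisive step. Inspect Cq too, but remember that an average of the successful wells hides the failures.
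5. Accept only a volume with no failures for either target, going below 2 µl if needed. Zero failures among n extracts gives an upper 95% limit of about 3/n, or 6% for 50.
6. Retest every result that was negative at 8 µl if your accepted volume is smaller, including ticks positive for just one organism. Then screen the remainder and calculate prevalence. Do not use the spike failure rate as a correction factor, because selecting negatives enriches for inhibition.

As for light infections, detection is at best 1 − exp(−Nv/V), for N copies in eluate volume V and total tested volume v. With 100 copies in 100 µl, duplicate 2 µl wells detect up to 98%. For lighter loads, add replicates.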